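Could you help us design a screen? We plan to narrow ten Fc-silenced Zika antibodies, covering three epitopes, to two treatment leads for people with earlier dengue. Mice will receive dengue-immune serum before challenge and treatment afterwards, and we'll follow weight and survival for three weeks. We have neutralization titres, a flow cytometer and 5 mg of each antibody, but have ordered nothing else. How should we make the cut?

Your candidates will be judged against an opponent that you supply. Whenever success involves beating a rival, changing the rival can change the winners. Here the rivals are the serum's antibodies, which a treatment probably has to outcompete, and mice and people make different repertoires.

In dengue, limited evidence shows that antibodies failing against mouse immune serum can protect against human serum. For Zika that is only a suspicion, but ordering mouse serum for convenience could cost you a useful lead.

Obtain convalescent sera from at least two people with primary dengue, and keep them separate. Find each serum's peak enhancing dilution on K562 cells, then measure how well each candidate suppresses infection at that dilution. Across dengue epitopes, this tracks protection better than neutralization or avidity, so check whether it agrees with your survival results. Pilot each serum's dose in mice and test all ten candidates, with nonbinding and known protective controls. A mouse-serum arm alongside would show whether the source matters for Zika, but make your eliminations on the human sera.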